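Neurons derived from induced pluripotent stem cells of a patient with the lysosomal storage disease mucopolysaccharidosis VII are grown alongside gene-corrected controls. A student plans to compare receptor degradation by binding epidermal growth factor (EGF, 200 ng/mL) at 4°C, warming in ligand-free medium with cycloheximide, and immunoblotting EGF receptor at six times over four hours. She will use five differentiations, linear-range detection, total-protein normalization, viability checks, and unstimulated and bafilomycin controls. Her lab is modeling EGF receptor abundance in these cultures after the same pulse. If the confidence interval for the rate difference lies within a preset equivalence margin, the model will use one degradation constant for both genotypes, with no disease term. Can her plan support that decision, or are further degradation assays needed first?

I need the assay to measure the quantity the model uses, and to be unlikely to make different rates look equal.

Cold binding followed by ligand-free warming gives a synchronized pulse, and cycloheximide removes resynthesis. Unstimulated samples show basal loss, bafilomycin tests dependence on acidification, and viability checks cover dying cells. Linear detection and total-protein normalization deal with compressed signals and unequal loading.

Could weak receptor expression or variable differentiations produce false agreement? Noise widens the confidence interval, making equivalence harder to reach. Five differentiations might prove too few, but her rule would then withhold the shared constant. Two flat curves would be recognizable against her controls, and six times over four hours should resolve the expected ligand-driven decay.

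My more serious doubt is what band loss means. The receptor disappears from its position on a blot once it is cleaved, so a storage-laden lysosome could remove the band normally while clearing fragments poorly. The missing enzyme, β-glucuronidase, also acts on glycosaminoglycans, so any effect on proteolysis would be secondary. Equal rates therefore wouldn't establish normal lysosomal function.

But does the decision need that? The model describes EGF receptor abundance, in these cultures, after this same pulse. Any delay in uptake, sorting or cleavage that materially preserves the receptor would appear in her curves. Lingering fragments or slow digestion of other cargo wouldn't change that constant, so assays of those processes wouldn't change the decision. Cycloheximide could shift the absolute rate, but both genotypes receive it, and four hours is too short to expect it to clear established storage and erase a disease effect.

Her plan can support the decision without further degradation assays. She should run it as designed and use one constant if the interval falls within the preset margin.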